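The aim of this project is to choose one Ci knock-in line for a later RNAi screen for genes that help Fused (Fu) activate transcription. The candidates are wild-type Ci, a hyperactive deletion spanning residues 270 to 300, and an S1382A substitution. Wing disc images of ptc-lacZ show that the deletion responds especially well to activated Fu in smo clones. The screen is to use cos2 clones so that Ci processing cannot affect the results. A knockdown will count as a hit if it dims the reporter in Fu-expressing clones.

The usual approach would be to take the best responder and assume that blocking processing will widen its response. However, without Cos2, Fu strongly stimulates intact Ci but fails to stimulate, and often inhibits, variants missing a site cluster. Hyperactive deletions are no exception. The screen could then have no Fu activation to disrupt, and its hits would be misread.

1. We will map each allele against all reported Fu sites, including S218, S286/T294, S1230 and S1382. Both mutants lose sites, so we predict no rise without Cos2, and possibly a fall of a third or more. Wild-type Ci is the provisional choice.
2. Each knock-in will be the only Ci source, with a dose-matched wild-type control in every background.
3. We will measure Fu-independent activity in cos2 clones and in discs lacking Fu kinase activity. The deletion may already be near maximal in cos2 clones.
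4. We will compare smo clones and smo cos2 clones, each with and without activated Fu. Activity is clone intensity divided by wild-type border intensity from the same experiment. The Fu effect is activity with Fu minus activity without it, tested two-sided.
5. We will require wild-type Ci to rise without Cos2. Full-length Ci staining will separate lower activity from lower abundance. We will also score anterior Engrailed, since ptc-lacZ can saturate and Engrailed can repress ci.
6. Before calling any allele unresponsive, we will compare its border signal with and without Fu kinase activity.

A line will enter the screen only if its Fu effect is clearly positive in the screening background. If the deletion is preferred, we expect to have to keep Cos2.

The reversal rests on limited work with membrane-tethered Fu, and its cause is unknown, so this pilot will decide. Attributing the deletion's behavior to S286/T294 would require point mutants.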